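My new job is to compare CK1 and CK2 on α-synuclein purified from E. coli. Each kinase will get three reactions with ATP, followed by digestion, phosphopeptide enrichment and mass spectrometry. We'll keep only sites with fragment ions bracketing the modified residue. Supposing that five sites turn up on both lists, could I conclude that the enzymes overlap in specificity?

Misplaced phosphates are the obvious worry, but the bracketing ions take care of that. What bothers me is that both arms draw on one starting material. Anything contributed by a shared material or procedure can appear in both results and pass for agreement.

Bacterially made substrate can give convincing phosphosites with no kinase added, for reasons that aren't settled. Those would inflate my overlap, and because they come and go between runs, some might also look unique to one enzyme. Not every lab finds them, so I must measure ours.

As planned, I could say only that five sites were detected in both arms. I'll add at least three incubations of the same batch with ATP alone, digested, enriched and searched identically, and inject them first. Then I'll compare each site's peak area across all runs, normalised to a spiked standard. A site counts as shared only if each kinase reproducibly raises it above the controls by more than the replicate scatter.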